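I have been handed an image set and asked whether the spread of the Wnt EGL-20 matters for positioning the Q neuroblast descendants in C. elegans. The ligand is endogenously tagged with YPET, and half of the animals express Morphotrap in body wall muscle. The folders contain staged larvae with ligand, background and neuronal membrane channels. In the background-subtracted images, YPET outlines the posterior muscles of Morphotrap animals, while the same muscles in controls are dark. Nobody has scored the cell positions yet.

I should keep the Morphotrap strain and run the ordinary comparison with controls. A trap misleads when it fails to collect its ligand despite a compatible tag, as happens with EGL-17::YPET. Normal positions then get mistaken for evidence that dispersal is unnecessary, and a receptor expressed in muscle becomes the better sink. Here the tagged Wnt outlines the muscles only when the trap is present. That is direct evidence of capture for this ligand in these animals, so I have no reason to build another transgene.

My first step is to hide the genotypes behind coded filenames and set the ligand channel aside during scoring, since the bright muscles would give the groups away. I will keep larvae old enough for migration to have finished, judging stage from anatomy that does not depend on the cells I am scoring.

Second, I will record where the left and right Q descendants lie relative to fixed body landmarks. I will keep the two sides separate because they normally migrate in opposite directions.

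Third, I will restore the labels and compare positions between genotypes, using one value per side per animal. I will show the whole distribution along with the fraction misplaced, because an average could hide a mixture of normal and displaced cells.

Fourth, if I want to state how much the supply fell, I will measure background-subtracted ligand within cell outlines in z-projections. I will use cells at matching positions and stages, since distance from the source affects uptake, and compare them with a Mann–Whitney test.

Finally, I will write up the result as the effect of capturing extracellular Wnt. Displacement in trap animals would support a need for normal spread. If some cells arrive correctly, I will allow that the remaining ligand may have been enough.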